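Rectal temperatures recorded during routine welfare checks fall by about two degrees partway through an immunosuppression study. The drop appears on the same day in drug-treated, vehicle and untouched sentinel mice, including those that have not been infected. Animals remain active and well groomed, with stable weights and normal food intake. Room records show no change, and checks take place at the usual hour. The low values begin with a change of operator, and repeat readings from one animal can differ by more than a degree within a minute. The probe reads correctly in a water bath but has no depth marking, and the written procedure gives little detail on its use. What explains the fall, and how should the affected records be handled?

The fall is almost certainly a measurement artefact, most likely from the new operator inserting the probe less deeply and less consistently. Shallow readings in mice can be several degrees below core temperature. A simultaneous drop in healthy sentinels argues against drug or infection, and the scatter within a minute points to technique. Reading before the display settles could contribute, and a water bath would reveal neither fault.

To confirm it, have both operators measure a few sentinels in alternating order, first as they normally would, then at a fixed depth. About 2 cm is usual for adults, subject to your probe and veterinary advice. Mark that depth with a smooth stop, lubricate, insert gently and wait for a stable reading, keeping restraint brief because handling warms mice. If scatter persists, flex the cable during a bath test to expose an intermittent connection. Write the method into the procedure and train everyone on it.

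Keep the original records, flagging all readings from the changeover until retraining as unreliable, and file a dated deviation note. Exclude that period from temperature analyses across all groups. Do not add two degrees, because the error varies. Weights and clinical observations remain usable. Review any temperature-based endpoint decisions with the veterinarian, and recheck future low readings promptly, since these mice could still develop real hypothermia.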